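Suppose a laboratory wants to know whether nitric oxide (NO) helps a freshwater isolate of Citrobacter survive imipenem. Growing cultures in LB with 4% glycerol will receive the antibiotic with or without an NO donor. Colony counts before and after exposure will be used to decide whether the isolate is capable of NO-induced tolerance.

Start from what a count records: cells that survived under particular growth conditions. Survival is S = final CFU/ml ÷ initial CFU/ml, and protection is P = S(imipenem plus donor) ÷ S(imipenem).

Taking this ratio would cancel out the medium only if NO protected equally in every medium. It does not. In one strain each of E. coli and Salmonella, a dose that barely helps in rich broth saves most cells in minimal glucose medium. Citrobacter needs checking for the same behavior, so P must be measured twice.

Grow log-phase cultures in the planned broth and in minimal E salts with 0.4% glucose. In each, compare no treatment, 750 µM spermine NONOate, 12.5 µg/ml imipenem, and both, counting at zero and 2.5 hours. Confirm that imipenem kills and donor alone does not. In broth, add 50 µM CCCP with and without imipenem, a positive control that works in those two species.

If P is much larger in minimal medium, report medium-dependent tolerance and give each value with its medium.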